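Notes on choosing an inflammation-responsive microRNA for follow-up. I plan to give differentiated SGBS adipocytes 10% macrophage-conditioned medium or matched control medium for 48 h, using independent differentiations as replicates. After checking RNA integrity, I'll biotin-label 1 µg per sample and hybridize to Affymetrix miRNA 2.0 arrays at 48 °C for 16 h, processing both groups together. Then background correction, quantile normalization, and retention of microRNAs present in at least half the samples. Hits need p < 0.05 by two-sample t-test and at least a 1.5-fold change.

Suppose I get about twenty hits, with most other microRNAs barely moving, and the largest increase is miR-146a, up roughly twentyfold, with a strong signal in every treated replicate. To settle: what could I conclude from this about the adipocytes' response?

The array responds to labelled RNA complementary to each probe, regardless of which cell made it. Macrophages release miR-146a, so conditioned medium could contribute signal without any adipocyte response. However, extracellular microRNA is sparse, the medium is diluted tenfold, and only a fraction would remain with the harvested cells. Carryover alone should give a weak signal against 1 µg of cellular RNA. A strong, twentyfold increase is much better explained by cytokines activating NF-κB, an established driver of miR-146a transcription.

Cross-hybridization from the closely related miR-146b is possible, but if it were the main source, its own probe should show the stronger response. Quantile normalization could conceal a global shift, but would hardly create a selective twentyfold rise ending well above background. A control signal near background would only make the exact ratio uncertain.

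The supported conclusion is that SGBS adipocyte cultures respond to macrophage-conditioned medium with a selective microRNA change at 48 h, including a large increase in miR-146a that most likely reflects their own production. It is a sound follow-up candidate, and specific RT-qPCR would refine the magnitude. The responsible medium component and the function of the increase remain open, while marginal hits are more provisional.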